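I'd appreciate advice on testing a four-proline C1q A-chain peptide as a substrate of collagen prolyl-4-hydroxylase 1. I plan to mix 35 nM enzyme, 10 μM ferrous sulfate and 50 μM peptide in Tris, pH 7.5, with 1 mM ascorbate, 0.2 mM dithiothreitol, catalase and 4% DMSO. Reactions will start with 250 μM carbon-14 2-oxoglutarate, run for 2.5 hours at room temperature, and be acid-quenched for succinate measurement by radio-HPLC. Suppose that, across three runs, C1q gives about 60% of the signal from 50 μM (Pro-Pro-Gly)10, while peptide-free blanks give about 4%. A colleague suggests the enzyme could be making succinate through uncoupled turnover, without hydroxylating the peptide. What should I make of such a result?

My first question is what this assay relies on. Succinate release works as a measure of hydroxylation for collagen-like peptides such as (Pro-Pro-Gly)10 because they present X-Pro-Gly sites in an unfolded chain, and the enzyme makes about one succinate per hydroxyproline. Does C1q share those properties? Its A chain has a collagen-like region that naturally contains 4-hydroxyproline, and a short fragment at 50 μM is very unlikely to form a triple helix. Provided your peptide includes a proline directly before glycine, it is just the kind of material the assay suits.

Your colleague's mechanism is real, and ascorbate lets the enzyme recover from uncoupled cycles. But the blank already measures peptide-independent turnover, along with chemical decarboxylation, at 4%. What it cannot measure is uncoupling stimulated by a bound peptide. To explain your result, C1q would have to raise total background about fifteenfold, to more than half the signal of a good substrate, while escaping hydroxylation itself. Uncoupled turnover typically runs at a few percent of the full coupled rate, so I could believe a small contribution, but hardly the whole signal.

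I would read this as good evidence that the C1q peptide is a substrate, giving about 58% of the reference signal after blank subtraction. That figure isn't a relative catalytic efficiency, since it is a single endpoint and the peptides offer different numbers of sites. LC-MS/MS showing 16 Da additions would identify the modified prolines, and I expect it would confirm your reading.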